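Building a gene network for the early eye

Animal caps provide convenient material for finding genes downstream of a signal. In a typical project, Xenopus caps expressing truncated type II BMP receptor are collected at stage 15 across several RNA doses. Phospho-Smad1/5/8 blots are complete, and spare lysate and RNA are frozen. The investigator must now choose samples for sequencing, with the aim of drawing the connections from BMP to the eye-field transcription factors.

Most people would sequence the highest dose against controls and assign every changed gene to BMP. That can miswire the network. The receptor can shut down much of Activin/Nodal signaling before fully inhibiting BMP, and the two losses together push caps toward retina.

Qualify the samples first. Probe 20–75 µg of phosphatase-protected lysate for both phospho-Smad2 and phospho-Smad1/5/8, with total Smads to confirm constant abundance. Express each phospho-Smad/loading ratio as a fraction of the sibling control ratio. Sequence the dose with the deepest BMP inhibition whose phospho-Smad2 remains within control variation. Possibly none will pass, and then either the reagent must change or the connections must be labeled as responses to dual inhibition. Adding caps given 100 µM SB431542, alone and with receptor, helps identify Smad2-sensitive genes.

Because laboratories report differing outcomes, confirm the pattern across your own clutches. Before using the network to make retina elsewhere, compare cultures with and without Activin/Nodal blockade. In adherent human embryonic stem cells, maintaining both blocks can suppress eye-field genes.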